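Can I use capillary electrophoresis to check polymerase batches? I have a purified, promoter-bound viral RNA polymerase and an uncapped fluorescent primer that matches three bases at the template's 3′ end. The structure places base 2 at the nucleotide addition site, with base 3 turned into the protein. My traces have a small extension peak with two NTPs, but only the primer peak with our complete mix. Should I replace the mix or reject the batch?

Rejecting either now could mean blaming a good reagent for a primer problem. Your enzyme holds base 3 out of reach, so the third match probably hinders seating instead of stabilizing it. Your complete mix contains the NTP that pairs with base 2 at the +1 site. If your partial mix lacks it, that NTP is the likely reason the peak goes away, since it can occupy the position the primer needs. Changing from gels to capillaries does nothing to alter this.

Order the same labeled primer without its last 3′ base. For each primer, inject three reactions: a mix that permits extension but omits the NTP matching base 2, that mix plus the missing NTP, and all four. A suitable primer gives peaks that move to longer sizes. Drop a primer whose peak disappears.

Your detector sees only labeled RNA, so check enzyme activity separately with a labeled NTP and a dinucleotide complementary to bases 1 and 2. Include a no-primer reaction, which may be empty even with good enzyme. The competition has not been measured directly, so let the primer comparison decide.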